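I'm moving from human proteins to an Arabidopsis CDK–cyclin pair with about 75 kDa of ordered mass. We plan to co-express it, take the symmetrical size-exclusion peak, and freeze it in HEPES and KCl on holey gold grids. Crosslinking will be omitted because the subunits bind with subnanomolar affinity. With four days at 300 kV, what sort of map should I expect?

Dissociation on dilution is the usual fear, but that affinity is ample at the micromolar concentrations used for grids.

I'd look instead at your reliance on a small particle lying randomly in a thin layer of plain buffer. Particles can favour one pose, probably because a particular surface attaches to the air–water interface, and the reconstruction then stretches along the dominant view. Some CDK–cyclin complexes do this severely. For your plant pair it is only a suspicion, but you could spend four days obtaining a streaked map.

Settle it beforehand, since tilting is only a partial rescue. Freeze 0.4 mg/mL protein with and without 200 µM of the lysine-rich additive peptide resembling cyclin B1's amino terminus. It can bring a biased kinase–cyclin within reach of 2.3 Å, though it may not transfer to yours. Screen at least 500 movies and compare 3D angular distributions and directional resolution. Advance whichever grid gives broad coverage and unstreaked density, omitting the peptide if the control already does.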